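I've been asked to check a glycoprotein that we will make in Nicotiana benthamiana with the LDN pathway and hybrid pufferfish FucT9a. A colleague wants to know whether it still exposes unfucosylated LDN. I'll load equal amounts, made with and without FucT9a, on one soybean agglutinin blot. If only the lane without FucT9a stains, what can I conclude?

Anyone would first suspect inactive lectin, but a stained neighbouring lane would rule that out.

More interesting is that several outcomes share one negative reading, so naming it after just one would exaggerate that outcome. GalNAc can be masked, as in LDN-F, or simply missing. FucT9a yields plenty of fucosylated terminal GlcNAc with limited LDN-F, whereas schistosome FucTD and FucTE suppress staining with mostly LDN-F. A claim about composition would need spectra.

But that ambiguity matters only if I ask what replaced the LDN. My colleague asks whether any is still exposed, and neither product is unfucosylated LDN, whatever their proportions. I'll run the blot as planned and, if the lane is blank, report that little accessible unfucosylated LDN remains.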